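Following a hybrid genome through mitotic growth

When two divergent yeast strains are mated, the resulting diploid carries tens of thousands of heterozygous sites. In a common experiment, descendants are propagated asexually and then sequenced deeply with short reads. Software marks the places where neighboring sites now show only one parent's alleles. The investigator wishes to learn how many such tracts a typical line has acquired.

A quick tally risks reporting genotyping errors as gene conversions. Nearby sites share reads, so two or three can appear homozygous together despite 70x coverage and careful alignment. Count a tract only if it contains ten or more SNPs or has independent confirmation. This threshold has a narrow empirical basis, so calibrate it by sequencing complete tetrads from several of the same lines. In a real tract, all four haploid spores carry the same allele. Adopt the lowest SNP count from which upward the spores always bear out the diploid call.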